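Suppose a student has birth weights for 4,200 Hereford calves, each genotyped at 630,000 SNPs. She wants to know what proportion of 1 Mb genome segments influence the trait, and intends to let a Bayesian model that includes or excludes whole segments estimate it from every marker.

What should she expect?

With 150 SNPs per record, a common effect variance can bring in almost all segments when only a tenth are causal.

Would segment-specific variances help?

No. They hold the estimate near its initial value, even with fewer markers.

What should she do?

She should simulate known proportions on her genotypes, then run the common-variance model from distant starts on all SNPs and on 50,000 evenly spaced ones. If the full set recovers them, she estimates directly. If only the subset does, she tries fixing its estimate at full density. Otherwise, she reports several assumed proportions.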